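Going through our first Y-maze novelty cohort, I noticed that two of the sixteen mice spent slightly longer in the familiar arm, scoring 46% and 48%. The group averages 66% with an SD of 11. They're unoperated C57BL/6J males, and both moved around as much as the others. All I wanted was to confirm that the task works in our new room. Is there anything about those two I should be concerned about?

No, those two look like ordinary variation. With a mean of 66% and an SD of 11, you'd expect about 7% of mice to score below 50%, or roughly one in sixteen, so two is unremarkable. Scores of 46% and 48% also amount to only a few seconds' difference between the arms, which one bout of grooming can produce. A single short trial is a noisy measure of any individual's memory.

The group result is what tells you whether the task works. Assuming your score is novel time divided by novel plus familiar time, chance is 50%, and your 95% confidence interval runs from about 60% to 72%. A one-sample t test gives t(15) of about 5.8, with p below 0.001. That is a clear preference, and a typical size for C57BL/6J males.

Keep both mice in the analysis. They explored normally, and dropping them would inflate the mean and understate the scatter you need for planning. There's no reason to retest them or run another validation cohort.

Before moving on, write down the light level in each arm, the trial lengths, the delay and the cleaning routine, and photograph the maze position and wall cues, since things tend to get moved in a new room. For the real experiments, counterbalance which arm is novel and set any exclusion rule in advance, based on exploration rather than preference.

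Your SD is also useful for choosing group sizes. For 80% power in a two-group comparison, you'd need about nine mice per group to detect a complete loss of preference, and about twenty to detect a ten-point drop. Allow a few extra if they'll be having surgery. The task works in your new room, and you can go ahead.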